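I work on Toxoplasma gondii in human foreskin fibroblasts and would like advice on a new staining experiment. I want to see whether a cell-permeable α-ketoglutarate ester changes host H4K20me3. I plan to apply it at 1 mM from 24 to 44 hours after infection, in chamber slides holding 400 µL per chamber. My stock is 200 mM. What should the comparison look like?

Use four arms, each infected and uninfected: ester, solvent, new medium alone, and no handling whatsoever. The last is the easiest to overlook. In Chlamydia-infected HeLa cells, simply feeding after one day dampens histone hypermethylation on the next. Toxoplasma may behave differently, but if you fed every chamber, a sound ester-versus-solvent comparison could conceal a smaller infection effect.

For the same reason, leave the original medium in place when treating. Multiply chamber volume by the final concentration and divide by stock minus final concentration: 400 × 1 / 199 is about 2 µL. Draw off 100 µL, mix in ester or solvent, return it and tilt the slide gently.

Score host nuclei individually, keeping parasite DNA out of the masks. Report brightness and the proportion above double the same arm's uninfected average.

Look at the unhandled arm first to learn whether there is any hypermethylation. A lower value with new medium means feeding matters in your system, while a matching solvent value suggests dosing spared the response. Then assess the ester against solvent, counting parasites to catch growth effects.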